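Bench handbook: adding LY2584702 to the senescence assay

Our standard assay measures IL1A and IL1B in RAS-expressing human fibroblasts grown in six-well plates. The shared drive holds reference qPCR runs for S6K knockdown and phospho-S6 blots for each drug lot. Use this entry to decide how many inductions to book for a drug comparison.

The drug lots were validated only by phospho-S6, which can disappear while IL1A and IL1B barely fall.

1. Assume a 20% reduction (0.32 cycles), because knockdown overstates this drug's effect. Evidence is limited, so treat that figure as provisional.
2. Pilot split inductions, because you need s, the standard deviation of drug-minus-vehicle ΔCt differences.
3. Book 9.5(s/0.32)² + 3 inductions, which gives about 80% power at two-sided α = 0.025 per gene.
4. Include Torin1 and S6K1/2 knockdown, so that you can distinguish a weak response from a failed assay.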